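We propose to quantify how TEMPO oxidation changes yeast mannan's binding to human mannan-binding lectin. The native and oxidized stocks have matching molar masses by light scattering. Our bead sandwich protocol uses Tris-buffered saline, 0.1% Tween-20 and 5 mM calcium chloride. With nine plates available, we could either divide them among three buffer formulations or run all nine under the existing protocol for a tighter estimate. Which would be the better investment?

Most reviewers would ask whether oxidation breaks the chains, but the matching molar masses answer that.

My concern is that a recipe suited to one material is being inherited by its altered relative. When two candidates have different working ranges, a common condition measures partly their merit and partly how well it suits them. Replication leaves that bias intact. Cell biologists meet this when converting glial progenitors into dopamine neurons: the medium also used for fibroblasts gives few, while a different, simpler one gives many more.

Your oxidized mannan is in the position of those glia, and calcium is the inherited ingredient. Nine identical plates would give a precise figure that charges oxidation with some loss that the buffer could reverse.

Choose three formulations, containing 5, 30 and 100 mM calcium. With this lectin, 5 mM can understate oxidized mannan's binding even though calcium outnumbers its carboxylates many thousandfold. The higher levels raise its signal while leaving native mannan's unchanged. The reason is unsettled, and you should expect only partial recovery.

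Give each level three plates, with blanks and both polymers, diluting native mannan well below 3 ng/mL to escape saturation. Hold calcium steady from capture through detection. Quote the gap where it plateaus, adding levels if it is still narrowing.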